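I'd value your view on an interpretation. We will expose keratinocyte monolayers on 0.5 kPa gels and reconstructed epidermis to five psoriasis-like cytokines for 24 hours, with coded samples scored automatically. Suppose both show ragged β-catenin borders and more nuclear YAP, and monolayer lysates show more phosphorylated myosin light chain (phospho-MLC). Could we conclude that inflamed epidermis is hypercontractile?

Observer bias is the familiar objection to such images, but coding and automatic scoring answer it. The difficulty is that agreement on two responses is being used to infer a third in a differently organised system. Shared responses need not share a driver, so the unmeasured one is free to differ.

You would be treating the borders and YAP as signs of myosin activity, yet even the myosin inhibitor blebbistatin produces both in monolayers. Your conclusion would probably point the wrong way.

These cytokines increase phospho-MLC in monolayers, including those on gels as soft as yours, but reduce it in stratified epidermis, perhaps because its upper cells depend on the junctions being lost. Claim only junction disruption and YAP entry for the tissue. Then stain treated and untreated sections for phospho-Ser19 and phospho-Thr18/Ser19 MLC, comparing background-subtracted intensity and border continuity by layer. Expect a decrease, and report it as phosphorylation, since staining does not measure force.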